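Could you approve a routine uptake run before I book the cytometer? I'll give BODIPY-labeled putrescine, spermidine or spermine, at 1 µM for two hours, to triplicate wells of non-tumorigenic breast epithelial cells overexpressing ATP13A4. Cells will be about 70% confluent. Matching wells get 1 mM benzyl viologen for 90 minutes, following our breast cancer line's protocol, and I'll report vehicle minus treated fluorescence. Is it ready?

Reply: Your subtraction depends on an inhibitor keeping its effect after a change of cell line. Seeing a drug suppress uptake tells us only that it interrupts the journey somewhere, and different cells may begin that journey differently. For benzyl viologen, the suggested but unconfirmed target lies upstream of ATP13A4.

In practice it lowers the cancer line's native uptake and makes no detectable dent in your overexpressers. All three differences would be near zero, hiding increases that range from roughly 10-fold for putrescine to 60-fold for spermine.

Make two changes before booking. Swap in MGBG, which competes with all three probes for uptake, as a 30-minute pretreatment at 10 µM, and check that the cells stay viable. Then add parental cells and the inactive D486N mutant, with and without drug. After removing background, report wild type minus mutant in vehicle as the transporter's contribution. To find the fraction that MGBG blocks, divide the same difference in treated wells by the vehicle difference, and subtract the result from one.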